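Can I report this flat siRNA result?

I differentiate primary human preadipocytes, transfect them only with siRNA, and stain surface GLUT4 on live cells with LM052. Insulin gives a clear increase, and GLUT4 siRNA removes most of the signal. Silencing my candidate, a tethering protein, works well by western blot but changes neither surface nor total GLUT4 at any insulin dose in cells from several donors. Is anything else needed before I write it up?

A surface assay reports on whichever GLUT4 molecules it labels, and added, tagged copies need not react to a knockdown as the native ones do. That can happen even when their abundance, location and drug responses look right, though direct evidence comes from only one mouse cell model. People using such constructs should therefore compare several knockdowns against parental cells, include a second endogenous cargo such as transferrin receptor, and recheck negatives without the construct.

Your cells received only siRNA, and LM052 is detecting their own GLUT4, so this does not apply to you. The antibody does need validating in each cell type, which your insulin and GLUT4 siRNA controls have covered.

Go ahead and write it up. Within each donor and dose, divide the candidate's surface signal by the non-targeting signal. Summarise those ratios with a confidence interval, treating donors as the replicates, so readers can see how large an effect you exclude. Show the depletion blot and total GLUT4, and say that surface GLUT4 was not detectably changed at the depletion you achieved.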